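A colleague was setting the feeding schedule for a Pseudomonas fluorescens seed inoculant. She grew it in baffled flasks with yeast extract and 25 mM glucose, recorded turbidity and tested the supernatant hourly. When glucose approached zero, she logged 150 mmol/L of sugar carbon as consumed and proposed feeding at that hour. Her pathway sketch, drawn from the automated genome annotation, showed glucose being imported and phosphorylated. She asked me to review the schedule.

The readings establish that glucose disappeared, but the culture may still have plenty to eat. Aerated cells can turn glucose into extracellular gluconate, which keeps six carbons and escapes her test. An annotation lacking glucose dehydrogenase is no protection. In Burkholderia with that same gap, some colony variants convert most of the supply and only draw on it later. How far this applies to her strain needs measuring.

I recommended assaying both compounds, and checking for 2-ketogluconate, in sterile medium and supernatants through stationary phase, with extra samples near the proposed feed. Their total, S in mM, gives carbon consumed as 6 × [S(0) − S(t)] mmol/L. Should 15 mM gluconate remain when glucose is gone, her 150 would become 60.

She should plot the compounds and their total alongside growth in replicate flasks, then check that biomass is plausible, allowing for the yeast extract. The sugar is exhausted only when the total runs out. Her original calculation is reasonable if oxidation products stay negligible throughout.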